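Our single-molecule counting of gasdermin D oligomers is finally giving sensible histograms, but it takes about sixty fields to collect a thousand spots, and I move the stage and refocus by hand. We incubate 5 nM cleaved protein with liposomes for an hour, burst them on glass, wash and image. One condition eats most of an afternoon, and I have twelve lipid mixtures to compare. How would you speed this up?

I'd raise the spot density first. You're getting about 17 per field, and a typical 50 to 80 µm field can hold 100 to 200 with little overlap, so ten fields would do.

Changing the protein-to-lipid ratio could change the oligomers, though. If you add blank liposomes at deposition, reduce those first. If your buffers contain DTT, TCEP or mercaptoethanol, try omitting it, since 1 mM can suppress membrane binding at low nanomolar gasdermin. This varies between labs, so compare spots per field with and without it. Otherwise, keep 5 nM protein and try three- and sixfold less lipid, provided it still forms a continuous bilayer. Accept the lower lipid only if the histogram is unchanged. Also use the whole evenly illuminated part of the camera chip.

Next, automate. With a motorised stage and focus lock, a position grid in Micro-Manager or your microscope's software covers sixty fields in minutes, without changing the sample. Without focus lock, autofocus on a trace of far-red lipid. Space fields beyond the illuminated area to avoid prebleaching. If your stage is manual, borrow a facility microscope.

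If you count by brightness, take only a few frames per field, saving full bleaching movies for each day's monomer calibration.

Finally, use eight-well glass chambers and stagger the incubations so every sample gets the same hour in the same buffer. Six mixtures plus a shared reference per session covers all twelve in two afternoons per replicate.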